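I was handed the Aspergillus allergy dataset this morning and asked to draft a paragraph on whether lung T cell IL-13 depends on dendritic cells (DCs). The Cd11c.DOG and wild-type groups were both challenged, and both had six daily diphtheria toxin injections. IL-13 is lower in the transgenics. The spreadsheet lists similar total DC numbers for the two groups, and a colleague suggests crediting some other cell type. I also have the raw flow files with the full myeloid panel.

Before crediting anything, I need to know which DCs remain. Under repeated dosing in inflamed lung, surplus CD64+ inflammatory DCs can completely hide conventional DC loss, even within the CD11b+ gate.

I'll count XCR1+ cDC1s and CD26-high Mgl2+ cDC2s apart from CD26-low CD64+ DCs, then compute 1 − (mean DOG count / mean wild-type count) for each. If the conventional subsets dropped, the lower IL-13 is consistent with DC dependence despite the totals. Alveolar macrophages should fall too, so naming the responsible cell will take narrower tools, such as Mgl2-DTR mice.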